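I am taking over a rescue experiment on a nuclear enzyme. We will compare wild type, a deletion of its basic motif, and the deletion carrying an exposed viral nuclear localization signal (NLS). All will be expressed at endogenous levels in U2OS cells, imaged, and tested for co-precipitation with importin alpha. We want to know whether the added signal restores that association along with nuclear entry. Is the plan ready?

Most people would ask about overexpression, but endogenous levels take care of that.

What catches my eye is the swap of like for like, which can disguise a second function if the replacement performs that too. With an ordinary nuclear partner, an added NLS might restore binding directly and make the native motif seem useful only for transport.

That mistake requires a binding job distinct from import. My partner is importin alpha, the receptor for classical signals, and binding it is how those signals work. The viral NLS is known to engage it directly, and that replacement is exactly what we intend to observe.

I'll run the three constructs as written.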